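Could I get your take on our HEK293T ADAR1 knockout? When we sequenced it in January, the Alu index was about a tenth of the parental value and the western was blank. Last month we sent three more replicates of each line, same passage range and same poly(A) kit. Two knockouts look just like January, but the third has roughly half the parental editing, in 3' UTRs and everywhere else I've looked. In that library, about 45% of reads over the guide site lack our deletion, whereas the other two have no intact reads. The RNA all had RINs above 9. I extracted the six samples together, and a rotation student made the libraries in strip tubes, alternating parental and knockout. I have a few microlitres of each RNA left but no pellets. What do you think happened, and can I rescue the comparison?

Your third knockout almost certainly got mixed with parental material, and the comparison is rescuable. A mixture of 45% parental and 55% knockout would give about half the parental editing, just as you see. Carryover or double pipetting between neighbouring strip tubes is likeliest, followed by mixing during extraction. Parental cells in that culture are also possible.

To find out when it happened, use about a microlitre of the suspect RNA for RT-PCR across the deletion, alongside a good knockout, a parental sample and a no-template control. Set aside enough for a new library first. Run the products on a gel if the deletion is large enough to resolve, or Sanger sequence them. Also look for deletion reads in all three parental libraries, since the transfer may have gone both ways.

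If the RNA shows only the deletion, the mixing happened during library preparation or indexing, and you can remake that library. Many poly(A) kits accept 100 ng or less, so a few microlitres may be plenty. Remake one parental and one good knockout alongside it, at the same input, to check for a batch effect. If the RNA is itself mixed, the problem most likely arose in culture or extraction, and another library won't help. In that case, genotype your knockout stock before growing fresh replicates with matched parental cultures.

Meanwhile, drop that library and analyse two knockouts against three parentals, provided those are clean. That is enough for a tenfold difference in the Alu index, with January as independent support, though you will have less power for individual sites and expression changes. Report the exclusion as a failed genotype check, and don't try to subtract the parental contribution computationally.

Next time, put the genotypes in separate strips within the same batch, use unique dual indexes and freeze a spare pellet from each culture.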